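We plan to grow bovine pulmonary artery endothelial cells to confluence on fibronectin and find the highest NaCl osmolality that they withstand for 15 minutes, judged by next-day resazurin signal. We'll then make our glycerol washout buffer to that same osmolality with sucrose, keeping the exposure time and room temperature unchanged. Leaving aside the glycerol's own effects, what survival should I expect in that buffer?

Between the test and its application, you keep the nominal dose but change the substance delivering it. Equal doses guarantee equal outcomes only when nothing else about the substances matters. Otherwise, a boundary drawn with the gentler one can lie inside the harmful range of the other.

Your salt may be the gentler one, so survival could be lower than you predict, and you might later blame the glycerol. Sucrose can do more damage to adherent endothelium than NaCl at the same nominal osmolality. Part of this may be that concentrated sucrose exerts more osmotic pressure than an ideal calculation suggests, but the explanation remains open. Laboratories also report differing results, so I can't give you a percentage without a check on your cells.

Add a sucrose series beside the salt one, in the same base buffer, with both running from 500 to 4000 mOsm/kg in steps of 500. For the 1500 level, add roughly 375 g of sucrose or 38 g of NaCl per kilogram of water, and verify by osmometry. Normalise to identically washed isotonic wells. Make your washout buffer at a level that both curves show to be tolerated, then test it in the complete glycerol procedure.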